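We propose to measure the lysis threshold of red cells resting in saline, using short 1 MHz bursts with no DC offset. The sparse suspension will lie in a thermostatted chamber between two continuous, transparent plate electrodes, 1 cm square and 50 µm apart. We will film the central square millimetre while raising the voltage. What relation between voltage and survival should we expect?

Reviewers may fear electrolysis, but a purely alternating drive this fast produces very little. I looked harder at scoring motionless cells in a field that might relocate them. That misleads when there is a gradient leading to a weak region. Over interdigitated electrodes, negative dielectrophoresis shelters cells on the finger centres, so thresholds must be mapped against flow speed by comparing outlet with inlet.

Between your plates, far from their rims, the field is uniform and offers nowhere to hide. Expect little lysis at low voltage, then falling survival as individual cells reach their thresholds. Proceed with the resting sample, count intact cells after each burst, and plot survival against the locally calibrated field, since resistive transparent electrodes can drop much of the applied voltage.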